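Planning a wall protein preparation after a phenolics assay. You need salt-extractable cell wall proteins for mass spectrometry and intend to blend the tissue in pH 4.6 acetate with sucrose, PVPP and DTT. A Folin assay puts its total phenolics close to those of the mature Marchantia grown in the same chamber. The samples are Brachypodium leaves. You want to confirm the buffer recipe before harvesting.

Use the buffer as planned.

The recipe needs changing for tissue that turns dark brown during acidic wall purification, as mature Marchantia does. Its phenolics oxidize and can attach to proteins, probably because they stay in the walls alongside abundant oxidases while DTT works poorly in acid. Such tissue needs 10 mM tris(2-carboxyethyl)phosphine (TCEP) with 20 mM DTT and PVPP before blending, since gel filtration cannot clear the color later.

Your material is Brachypodium leaf, which extracts cleanly by the ordinary procedure. The matching Folin value is no reason for concern. These two plants normally have similar totals despite behaving very differently, so the assay does not predict darkening.

Blend the leaves cold with protease inhibitors, and pellet the walls successively in acetate containing 0.4, 0.6 and 1 M sucrose. Wash them on 25 µm mesh, grind them in liquid nitrogen and lyophilize them. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride. Pool, desalt and check for distinct SDS-PAGE bands before submitting the samples.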